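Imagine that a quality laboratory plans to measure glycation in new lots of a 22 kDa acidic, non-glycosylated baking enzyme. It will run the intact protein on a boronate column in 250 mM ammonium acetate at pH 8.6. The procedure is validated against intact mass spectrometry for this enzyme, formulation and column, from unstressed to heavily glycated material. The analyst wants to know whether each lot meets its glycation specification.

**When can the bound area give a misleading answer?**

It can mislead when protein with little glycation binds heavily. This happens in 250 mM ammonium acetate with one small, acidic, non-glycosylated protein, and perhaps others, and the extra material is probably unglycated. In such a case, one moves to 100 mM at pH 8.6, omits magnesium, elutes with 400 mM sorbitol and compares against unstressed protein.

**Which detail decides whether that concern applies here?**

The validation decides it. The enzyme's size and acidity would ordinarily prompt a check, but an independent measurement already supports the procedure across the range. Substantial extra binding would have made the column read higher than mass spectrometry for unstressed material. Agreement at that end rules out the problem, and agreement at the upper end shows that glycated enzyme is captured.

**What should the analyst do?**

The analyst should keep the validated 250 mM buffer, run the routine controls, calculate bound area as a percentage of total protein area, and judge each lot against the specification.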